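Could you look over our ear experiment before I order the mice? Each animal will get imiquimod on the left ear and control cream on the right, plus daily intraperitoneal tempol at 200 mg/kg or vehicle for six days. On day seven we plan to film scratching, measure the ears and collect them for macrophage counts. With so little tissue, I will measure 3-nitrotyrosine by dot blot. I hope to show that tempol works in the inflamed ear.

The main change I would make is to order a separate cohort for the dot blot and collect it on day six, 30 minutes after the last injection. By day seven, expect skin nitration to have climbed back to diseased levels, even if scratching and macrophage counts improve. The extra cohort also keeps an acute dose from affecting your videos.

1. Give each mouse its own injection and euthanasia times, half an hour apart. Alternate tempol and vehicle, and hold the time since cream application constant.
2. Snap-freeze both ears immediately.
3. Save some day-seven tissue from both treatments to test persistence at 24 hours.
4. Spot equal protein amounts within the assay's linear range and normalize for loading.
5. Check that inflamed vehicle ears exceed healthy ears. Include mice without imiquimod, since it can affect the opposite ear too.
6. Compare tempol with vehicle separately at each time, and report both intervals.

The time course is only sparsely mapped, so 30 minutes may not be the peak. Add an intermediate collection if duration matters to you.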